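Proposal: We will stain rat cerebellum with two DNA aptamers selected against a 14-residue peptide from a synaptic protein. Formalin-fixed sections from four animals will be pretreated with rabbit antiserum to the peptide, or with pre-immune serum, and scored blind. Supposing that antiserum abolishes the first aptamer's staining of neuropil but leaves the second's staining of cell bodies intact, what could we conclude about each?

Review: The design treats the antiserum as though it masked the whole target. Yet a mixture of many binders can still be narrow in its reach, if the process that produced them favoured one spot. Immunisation can do this, perhaps because conserved sequence provokes little response, and your peptide is long enough for two epitopes of seven residues. The first aptamer would gain support from your result. The second might bind another molecule, or might occupy the half that the rabbit neglected, in which case rejecting it would be a mistake. Its different distribution would not decide the matter, since epitope exposure varies with compartment and fixation.

Please state that persistent staining alone would leave specificity unresolved, and add two experiments. Ask whether the second aptamer binds peptide already held by the antibodies, using protein A beads with and without 3 µM peptide, three washes, and then 1 µM aptamer. Wash again and quantify the eluted DNA by real-time PCR, with the first aptamer as the negative control. Also ask whether 12.5 µM recombinant target suppresses staining by 250 nM aptamer without affecting an unrelated one. If both answers are yes, and a pull-down blot detects the endogenous protein, you could report binding consistent with an epitope that the antiserum leaves uncovered.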